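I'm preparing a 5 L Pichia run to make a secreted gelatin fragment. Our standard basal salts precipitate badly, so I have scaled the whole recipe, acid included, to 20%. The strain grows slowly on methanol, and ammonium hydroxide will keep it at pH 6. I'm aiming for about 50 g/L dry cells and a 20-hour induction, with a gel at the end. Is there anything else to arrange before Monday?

Most people would let the base pump provide the nitrogen and intervene if a gel looked bad. That risks the whole batch, because proteolysis in low-salt medium can arrive without warning and leave no product to rescue.

With a fifth of the acid to neutralize, your vessel takes in only about a fifth of the usual ammonia at setup. This reserve equals the nitrogen in roughly 12 g/L of dry cells, and pH control won't necessarily keep it topped up.

On Monday, dissolve 25 to 30 g of ammonium chloride in your 5 L of medium, then bring it to pH 6 and inoculate. Initial conductivity will be about 12 mS/cm higher, so allow for dilution or diafiltration ahead of any ion exchange.

Support for this fix comes from practical experience without controlled testing, so check it in your vessel. Once glycerol feeding begins, sample every few hours for ammonium and reducing gels. Top up early if ammonium is running out, and collect the broth when full-length gelatin is most abundant.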